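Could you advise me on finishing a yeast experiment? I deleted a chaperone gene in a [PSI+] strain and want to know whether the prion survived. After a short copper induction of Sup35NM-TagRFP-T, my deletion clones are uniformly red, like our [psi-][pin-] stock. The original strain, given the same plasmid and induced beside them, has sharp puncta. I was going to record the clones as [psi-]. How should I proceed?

Go ahead with that reading. Uniform red would be inconclusive with Sup35NM-mCherry, which often misses [PSI+], probably because its breakdown products stay soluble and keep shining. You used TagRFP-T, and the puncta in your original strain show that it detects existing aggregates under your conditions. You have no reason to change reporters.

Count the share of cells with puncta in each clone and both controls, and record clones matching the negative stock as [psi-]. Then finish with the routine independent confirmation, a semi-denaturing agarose gel for SDS-resistant Sup35.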